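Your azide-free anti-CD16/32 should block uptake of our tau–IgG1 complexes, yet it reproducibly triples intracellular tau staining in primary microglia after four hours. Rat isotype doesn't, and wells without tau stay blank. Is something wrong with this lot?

The lot is probably fine, as working Fc block can raise tau staining. Your controls point to a real, tau-dependent effect of binding CD16/32, and provided the tau-free wells received the blocker, they exclude your secondary detecting rat IgG. I'd consider three explanations, with the first much the likeliest for mouse IgG1.

- Tau is probably cleared more slowly. Staining reflects uptake minus degradation, and Fcγ receptor engagement promotes lysosomal clearance. Blocked complexes can still enter, perhaps through heparan sulfate proteoglycans or LRP1, but appear to be poorly degraded, so tau accumulates. Even an early endpoint may not isolate uptake.
- Uptake may really have increased. Mouse IgG1 relies on CD16 and CD32b, but human IgG1 also engages CD64 and FcγRIV, so blocking inhibitory CD32b could release a brake on those receptors. You would need to block them too.
- Tau may be easier to detect. If your IgG1 and staining antibody have overlapping epitopes, a shift towards uptake of free tau gives more signal per molecule. Stain a distant epitope instead.

The quickest way to separate these is a pulse-chase with tau carrying a pH-insensitive dye. Preblock at 10 µg/ml for 20 minutes, add complexes for 30 minutes, wash, and collect at zero, one and four hours, trypsinising to remove surface tau. Compare blocker with isotype, reading both dye and antibody staining, and add 100 nM bafilomycin A1 during the chase in a parallel set.

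Equal or lower initial dye followed by slower loss of staining indicates reduced clearance, especially if bafilomycin closes the gap. Bafilomycin also blocks basal tau turnover, so test it on tau alone. More dye at time zero suggests increased uptake, which you can check by tau loss from the medium, while more staining per unit of dye suggests unmasking or less early digestion. Dye can linger after tau is digested, so confirm degradation by western blot.

Include tau alone with and without blocker, too. An increase there suggests the blocker is activating the cells, through receptor cross-linking or endotoxin, as azide-free doesn't necessarily mean low-endotoxin.

If the result stays ambiguous, test Fc dependence with F(ab')2 or Fc-silent anti-tau, which needs no blocker and should also raise staining. Once clearance is confirmed in your setup, score antibodies by how far they lower tau against irrelevant IgG1, since ranking by brightness can favour the worst clearers.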